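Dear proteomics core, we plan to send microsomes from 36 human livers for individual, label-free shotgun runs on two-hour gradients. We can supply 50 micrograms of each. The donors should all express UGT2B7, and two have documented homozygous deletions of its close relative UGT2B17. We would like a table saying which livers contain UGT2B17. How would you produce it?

Thank you for the details. Your table asks for a yes or no about one protein among several that resemble it. In such measurements, "no" need not look like zero. Small amounts of signal may stray from other samples or be attributed to the wrong relative, although neither explanation is established here.

A liver without the gene can thus return several unique UGT2B17 peptides. Our standard two-peptide report could give you too many positives, while insisting on zero peptides might give you no negatives.

We will therefore ask how much of the distinguishable sequence each liver shows, and how strongly. We will map peptides exclusive to UGT2B17 onto the mature protein and take all residues seen in any sample as 100%. Coverage needs recalculating on that basis, since exported values usually include shared peptides. We will then plot it against mean counts for non-overlapping exclusive peptides, with your two deletion donors showing our background.

If the points separate, we will call the strong, almost fully covered group present and the faint, patchy group probably absent, leaving discordant livers unresolved. If they form a continuum, we will report abundance. UGT2B7 should stay steady across both groups, as a check on loading.

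Please keep the runs separate, because mixed tandem mass tag batches defeat the coverage test and require intensity comparisons with same-batch negatives. Please also identify the two deletion samples and save DNA to confirm representative calls.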